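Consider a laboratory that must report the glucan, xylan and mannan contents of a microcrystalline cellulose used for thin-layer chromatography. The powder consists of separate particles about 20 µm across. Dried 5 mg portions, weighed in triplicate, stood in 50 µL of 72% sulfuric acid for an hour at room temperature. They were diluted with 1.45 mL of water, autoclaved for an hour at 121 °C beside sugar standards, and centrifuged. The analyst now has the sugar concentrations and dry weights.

A hasty result would understate glucan and exaggerate the hemicellulose share if this were a resistant, coarsely agglomerated grade. Such powders can remain partly undissolved after an hour in strong acid, probably because it enters them slowly. They call for ball milling and about four hours of swelling at room temperature, even when their crystallinity is ordinary.

This powder, however, consists of fine, separate particles. There are no large agglomerates for the acid to penetrate, and the customary hour is appropriate. The analyst should go ahead with the data in hand.

Calculate each polymer in the usual way:

Polymer (%) = 100 × sugar concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of the standard).

Use mg/mL for concentration, mg for mass and about 1.5 mL for volume. The anhydro factor is 0.90 for glucose and mannose and 0.88 for xylose. Report the means and spread of the triplicates, together with their total, which should lie near 100% of the weighed mass.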